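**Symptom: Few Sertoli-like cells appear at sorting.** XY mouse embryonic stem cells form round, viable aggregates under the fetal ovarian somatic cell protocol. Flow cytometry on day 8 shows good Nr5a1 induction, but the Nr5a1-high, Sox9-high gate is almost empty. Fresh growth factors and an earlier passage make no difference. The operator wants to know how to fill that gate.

**Cause:** Without WNT inhibition, this protocol yields ovarian-like cells even from XY lines.

**Remedy:** Repeat the run with 20 μM IWR1 from day 4. Retain 20 ng/mL BMP4 and 2 ng/mL FGF9, and preferably use 10% KnockOut Serum Replacement. Sort around day 8, with an untreated control.

**Cautions:** Do not reduce IWR1 to the customary 2 μM, which is unvalidated here, or rely on extra FGF9. Leave BMP4 in despite its pro-ovarian action in embryos, because functional Sertoli-like cells arise with it and withdrawal is untested.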